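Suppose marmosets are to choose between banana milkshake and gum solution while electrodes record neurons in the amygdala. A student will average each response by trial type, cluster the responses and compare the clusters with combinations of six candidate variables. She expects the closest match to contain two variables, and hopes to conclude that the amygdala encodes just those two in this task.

Question 1. Why would the closest match be insufficient evidence?

In rhesus orbitofrontal juice choice, maximising adjusted mutual information (AMI) between clusters and variables, barring two-cluster solutions, selects about half as many variables as regression, and different ones. The comparison isn't like-for-like and the true count is unknown. For marmoset amygdala, that is grounds for checking both counts.

Question 2. How should she check?

She should plant known sets of two, three and four variables in simulated responses matching her trial types, correlations, noise and session variability. For each dataset, she clusters with spherical k-means, assigns responses to each subset's nearest signed variable, and finds the AMI peak, skipping two-cluster solutions if she mirrored responses. She also runs regression, adding variables while each explains at least another 5% of responses.

Question 3. What should she then report?

Correct recovery by AMI would justify taking two variables seriously and comparing both methods within one window. Undercounting would favour trying regression's count first. In both cases, she should give the best subset at every size alongside the peak.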